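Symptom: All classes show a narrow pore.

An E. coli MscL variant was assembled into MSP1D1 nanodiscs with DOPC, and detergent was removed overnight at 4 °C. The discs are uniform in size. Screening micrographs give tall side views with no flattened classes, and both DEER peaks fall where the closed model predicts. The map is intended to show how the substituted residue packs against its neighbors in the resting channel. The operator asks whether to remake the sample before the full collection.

Action: Keep the sample and collect. Lipid choice needs rethinking when the target is a tension-favored state, because thin or fluid lipids can leave MscL closed in discs, whereas cold-assembled DSPC can expand it. This project concerns the resting channel, which DOPC supports and both measurements indicate. Switching to DSPC would add heterogeneity and probably cost the side-chain detail you need. Classify as usual to remove damaged particles, confirm fivefold symmetry, refine with C5 imposed, and model the residue where the density allows.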